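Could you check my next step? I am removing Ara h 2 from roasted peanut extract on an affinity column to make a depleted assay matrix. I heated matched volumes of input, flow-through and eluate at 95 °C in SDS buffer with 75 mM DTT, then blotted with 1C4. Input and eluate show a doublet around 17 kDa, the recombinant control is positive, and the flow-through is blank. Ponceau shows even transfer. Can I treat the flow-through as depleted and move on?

Yes, you can, down to the detection limit of your blot.

A blank 1C4 lane is misleading when natural Ara h 2 from roasted peanuts is run without reductant. The antibody can then miss it completely, even while the recombinant control looks fine. Your samples were all heated in 75 mM DTT, so that explanation does not apply. The doublet in your input also shows directly that the natural protein is detectable as you prepared it.

I would carry on in the ordinary way. First, record the flow-through as having no detectable Ara h 2, with the target recovered in the eluate. Next, if you need to state how complete the removal was, run serial dilutions of the input beside the flow-through in the same buffer. The weakest dilution that remains visible gives an approximate upper limit on what is left. Use the input for this because the recombinant may give a different signal per microgram. Then aliquot and freeze the matrix. Your sample preparation needs no change.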